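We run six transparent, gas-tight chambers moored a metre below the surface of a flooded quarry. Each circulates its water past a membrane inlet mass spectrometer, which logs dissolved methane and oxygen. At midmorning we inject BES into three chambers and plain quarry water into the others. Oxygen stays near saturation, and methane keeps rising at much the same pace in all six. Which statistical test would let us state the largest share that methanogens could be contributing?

The usual choice is an equivalence test on the slopes, but reading it as a limit on methanogens assumes that BES only removes production. In sunlit, oxygenated water it can also add production, sometimes many times the original rate, even without detectable methanogen activity.

Your chambers measure control rate − BES rate = eM − S, where M is methanogenic production, e is the fraction inhibited, and S is the extra net production caused by BES. Matching slopes could mean that both terms are tiny or that they cancel. Such cancellation is inferred rather than demonstrated, but no amount of instrument precision excludes it.

Filter water at the start and end of the next run, especially from the untreated chambers, and quantify mcrA and methanogen 16S rRNA genes and transcripts. Their absence, with adequate detection limits, supports a minor role. Expression together with a drop under BES supports some contribution of unknown size.

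Repeat on several dates, because stimulation varies. For now, report the net effect of BES and give no upper limit for methanogens.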